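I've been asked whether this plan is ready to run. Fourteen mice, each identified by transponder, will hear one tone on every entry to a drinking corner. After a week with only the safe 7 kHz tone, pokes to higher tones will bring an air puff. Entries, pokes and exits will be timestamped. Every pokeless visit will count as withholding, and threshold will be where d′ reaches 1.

Confusing cage mates is the obvious worry, but the transponders deal with that. What bothers me is that one rate covers all entries, whatever their purpose. An effect confined to some events fades when the rest are counted with them. In worms, a diet's effect on early deaths can vanish in a test spanning the whole lifespan.

My informative events are attempts to drink. Mice also dart in and out, probably without wanting water, and we'd call that withholding even to the safe tone. False alarms would swell, d′ would drop, and I'd overestimate thresholds.

So the analysis needs amending. I'll plot the first week's visit durations and, before computing d′, set a cutoff covering the brief peak, below which pokes are rare. Shorter visits go, regardless of tone or response, and longer pokeless ones stay. Since some fast exits will be real avoidance, I'll report both filtered and unfiltered thresholds.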